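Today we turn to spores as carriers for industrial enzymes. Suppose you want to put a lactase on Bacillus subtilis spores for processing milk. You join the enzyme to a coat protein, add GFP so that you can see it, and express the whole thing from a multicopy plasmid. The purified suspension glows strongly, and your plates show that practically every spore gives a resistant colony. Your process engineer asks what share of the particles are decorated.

Most people would first quote the resistant fraction and say that virtually all are decorated. But a spore inherits its DNA, while its surface is built largely by the mother cell. Keeping a marker does not guarantee that a fusion was expressed, matured, assembled and stayed on. With plasmids, a sizable dark population can accompany better than 99% retention, for reasons we have not established. A glowing tube hides those spores.

So put one copy of your construct into the chromosome at amyE, and count both strains. Choose a few hundred spores in brightfield, and only then check each for fluorescence above an untagged control. Divide the positives by the number scored, n, to get p. Your standard error is sqrt(p(1 − p)/n). Do this for independent batches.

Be ready for the integrated strain to look fainter yet have more of its spores labeled, perhaps upwards of nine tenths. That expectation comes from exosporium work in a single species, so your coat fusion needs its own count. Remember, too, that enzyme activity needs a separate assay.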